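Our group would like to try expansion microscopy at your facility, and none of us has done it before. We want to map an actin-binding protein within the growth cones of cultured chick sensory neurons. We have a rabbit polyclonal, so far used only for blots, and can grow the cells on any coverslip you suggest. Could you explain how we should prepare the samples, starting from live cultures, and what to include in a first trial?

I'd start with fourfold, protein-retention expansion, staining before gelation. First check your antibody by ordinary immunofluorescence at 1:100 to 1:500, since blot performance may not transfer.

Grow neurons sparsely on 12 mm polylysine/laminin coverslips. Without rinsing, fix for 15 minutes in warm 4% formaldehyde, 0.1% glutaraldehyde and 4% sucrose in PBS. Quench with glycine, permeabilize with 0.1% Triton, block and stain, using Alexa 488 or 568 secondaries.

Anchor overnight in 0.1 mg/ml Acryloyl-X, polymerize the acrylamide/acrylate gel for an hour at 37°C, digest overnight with proteinase K (8 U/ml), and expand in several water changes. Image cell side down on polylysine-coated glass.

Include a tubulin co-stain, a no-primary control and ideally a knockdown. Photograph growth cones beforehand to measure expansion and distortion. Ordinary phalloidin won't survive, so use an actin antibody.

If only your protein fails to stain before expansion, the antibody may be unsuitable or the protein washing out. Crosslinking with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) before and during fixation might retain it, so compare with and without.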